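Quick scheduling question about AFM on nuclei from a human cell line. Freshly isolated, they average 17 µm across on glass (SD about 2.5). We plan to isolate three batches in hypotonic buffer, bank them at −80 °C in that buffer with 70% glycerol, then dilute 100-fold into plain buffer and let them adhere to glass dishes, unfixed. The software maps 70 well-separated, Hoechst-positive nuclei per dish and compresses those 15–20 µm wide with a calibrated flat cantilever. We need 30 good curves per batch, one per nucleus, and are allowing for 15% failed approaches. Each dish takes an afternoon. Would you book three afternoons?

On the fresh numbers, your margin looks comfortable. With a mean of 17 µm and an SD of 2.5, roughly two thirds of nuclei fall between 15 and 20 µm. That gives about 47 of the 70 mapped, and 40 good curves after failed approaches, so sampling variation would rarely leave you below 30. Clumps and most debris are handled by picking well-separated, Hoechst-positive objects, and the cantilever is calibrated.

But those diameters come from fresh nuclei, and the ones you compress will have been through 70% glycerol, cold storage and an abrupt dilution. Nuclei isolated in hypotonic buffer are swollen, and their width on glass depends on chromatin hydration, envelope condition and how far they spread. Concentrated glycerol could shrink them. The 100-fold dilution leaves only 0.7%, so they may recover, but restoring the buffer doesn't guarantee restoring their size.

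It wouldn't take much of a change. You need about 36 eligible nuclei, or half of those mapped. If the mean slips to 15 µm with the same spread, you get around 28 good curves, and at 14 µm about 20. The nuclei could look intact, stain brightly and adhere well, with the instrument working perfectly, while the software skips most of them and each afternoon comes up short.

Before booking, I'd put one aliquot through the actual banking, dilution and adhesion steps, with at least a night at −80 °C, and measure about a hundred nuclei on an ordinary fluorescence microscope. That costs no AFM time. If around 60% or more are within 15–20 µm, book the three afternoons as planned. If fewer qualify but they look intact, recentre the window on the thawed size, fix it for all three batches, and then book, treating the results as the mechanics of stored nuclei. Keeping the old window would mean sampling an unrepresentative end of the population. If they come back collapsed or ruptured, schedule the three afternoons around fresh isolations instead.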